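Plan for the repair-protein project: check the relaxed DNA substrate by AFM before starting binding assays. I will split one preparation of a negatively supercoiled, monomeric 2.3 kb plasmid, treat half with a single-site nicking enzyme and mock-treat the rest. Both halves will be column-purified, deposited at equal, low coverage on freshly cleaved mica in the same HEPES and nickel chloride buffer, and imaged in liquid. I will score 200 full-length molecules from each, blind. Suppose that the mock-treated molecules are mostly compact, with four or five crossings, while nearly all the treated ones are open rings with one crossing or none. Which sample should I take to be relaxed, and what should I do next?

A negatively supercoiled circle stores part of its linking deficit as writhe, so it should wind around itself and land on mica with several crossings. One nick lets the strands swivel and releases that strain, leaving an open ring. An occasional crossing is still expected when a floppy circle about 780 nm around settles onto a surface.

I wonder whether four or five crossings is too few for the control. At 2.3 kb there are about 220 helical turns, and typical bacterial supercoiling would remove roughly a dozen. But some of that deficit is held as twist, adsorption changes the geometry, and closely spaced crossings can merge under the tip. I see no contradiction there.

Could the surface have opened the treated molecules? Nickel and mica do affect DNA shape, but both halves meet the same conditions, and the mock half stays compact. Both were column-purified, making enzyme or buffer carryover an unlikely explanation, and the mock also shows that handling alone did not nick most molecules. Low coverage limits overlaps between neighbours, while blind scoring of 200 per sample leaves little room for bias or chance to create so large a difference.

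Double-strand cutting would give linear molecules with visible ends, whereas nearly all of these are rings. AFM will not show the nick itself, and a repair protein may recognize it, so I should describe the substrate accurately as nicked. That does not weaken the evidence for relaxation, and nothing in the stated plan requires a covalently closed circle.

I will take the enzyme-treated sample as the relaxed, nicked circular substrate and the mock-treated sample as supercoiled. I am very confident of that assignment, and will go ahead with the binding assays using these preparations.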